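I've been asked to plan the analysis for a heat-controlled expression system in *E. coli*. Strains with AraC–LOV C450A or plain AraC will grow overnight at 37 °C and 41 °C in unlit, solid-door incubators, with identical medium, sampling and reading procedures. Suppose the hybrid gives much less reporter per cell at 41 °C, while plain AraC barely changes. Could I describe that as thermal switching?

I first need to ask whether anything besides temperature could turn the hybrid off. Light can, even with C450A: about 16 hours of continuous blue at around 6 W/m² is enough. If one incubator had a blue lamp running, I couldn't count on the mutation, and I'd want covered duplicates of both strains before assigning a cause.

These incubators are dark inside, though. Neither set gets a long exposure, and both go through the same handling on the way to the reader. That leaves no lighting difference to account for a gap between temperatures, and no reason for me to add an illumination test.

The other question is whether 41 °C simply impairs the reporter or AraC itself. The plain AraC strain covers that. If its output holds nearly steady, the large drop depends on the insert.

I'll subtract blanks, normalize to cell density, and compare the 41 °C to 37 °C ratio between strains across replicates. Given the pattern described, I'll report thermal switching of the hybrid.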